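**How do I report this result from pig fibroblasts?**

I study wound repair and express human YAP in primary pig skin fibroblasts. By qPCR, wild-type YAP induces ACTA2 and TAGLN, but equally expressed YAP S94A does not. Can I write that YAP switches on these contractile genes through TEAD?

**Best answer**

The customary reading equates an inactive S94A with TEAD dependence, but the mutation also weakens association with SRF, a major regulator of both your genes. It can even erase responses that TEAD depletion enhances. So far, you have shown only that the mutated region matters.

Identify the TEAD paralogs in your fibroblasts and knock them down together with reagents matched to the pig transcripts. Compare vector and wild-type YAP under control and TEAD knockdown, ideally with SRF knockdown alongside. CYR61 and ANKRD1 must fall for the test to count. CTGF cannot separate the two factors.

For each gene, divide the YAP-minus-vector difference under knockdown by the same difference under control, using linear expression values and watching for baseline changes. A result near zero in healthy cells supports your sentence, whereas one near or above one argues against it. Intermediate values suggest partial dependence or incomplete depletion. Confirm specificity with knockdown-resistant TEAD.

The SRF explanation has limited support, from mammary cells, so your SRF knockdown would check whether it applies here.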